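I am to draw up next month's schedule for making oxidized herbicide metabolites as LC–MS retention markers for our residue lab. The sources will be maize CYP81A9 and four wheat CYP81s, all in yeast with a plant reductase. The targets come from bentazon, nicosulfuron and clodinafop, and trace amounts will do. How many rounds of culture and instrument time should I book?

One round would be enough if a single procedure served all three compounds. But changing the substrate can change whether a procedure yields anything, because access to the catalyst and the time needed may both differ. An empty run could then send me away from a perfectly good enzyme.

If I feed cultures throughout, bentazon should be fine, but nicosulfuron may give nothing, probably for lack of uptake. If I use microsomes throughout, I may lose the clodinafop products, which some wheat enzymes make detectably only in cultures, for reasons not established. Either shortcut could cost me a marker.

I'll therefore book two rounds, with an ultracentrifuge slot in the first. Bentazon can go into cultures. Nicosulfuron goes straight into microsomes at 200 µM with 1 mM NADPH, for up to 120 minutes, with prompt analysis after the acid stop. CYP81A9 on nicosulfuron validates that reaction alone. I'll try clodinafop in the same preparations, but reserve the second round for feeding it to induced cultures of every negative, even the well-expressed ones, for 24 hours beside empty-vector yeast.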